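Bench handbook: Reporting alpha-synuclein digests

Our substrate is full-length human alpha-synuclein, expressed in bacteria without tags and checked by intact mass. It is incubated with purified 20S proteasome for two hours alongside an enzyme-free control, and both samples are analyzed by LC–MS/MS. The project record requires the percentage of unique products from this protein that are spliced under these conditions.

Products retaining a substrate end are spliced more often than internal ones, so short synthetic stand-ins overstate a protein's spliced share. Their synthesis impurities can also mimic splicing. Here the substrate is the whole protein of interest, made biologically, so the ordinary calculation applies.

1. Remove products found without enzyme, because they represent background.
2. Review spliced assignments, because spectra can fit several sequences.
3. Divide unique spliced products by all unique products. Include those containing ends, since these ends belong to the protein.
4. Report the result as sequence diversity, because counts do not measure molar yield.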